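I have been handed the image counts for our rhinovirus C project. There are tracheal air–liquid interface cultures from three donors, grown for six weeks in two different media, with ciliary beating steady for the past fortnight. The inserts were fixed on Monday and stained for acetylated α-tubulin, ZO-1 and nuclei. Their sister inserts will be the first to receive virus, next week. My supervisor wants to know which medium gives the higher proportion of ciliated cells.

My first thought is whether I need FOXJ1. It matters once rhinovirus C is in the cells, because within 12 hours apical tubulin can disperse while FOXJ1 stays, and a tuft count then calls ciliated cells non-ciliated. Labs do not all agree on that effect, so it needs checking wherever it might apply.

These inserts, though, were fixed before anyone added virus. They are also mature, so I have little reason to expect many cells that are still waiting to grow cilia. Tufts are a reasonable criterion here, and the existing stain will do.

1. I will have the slides coded so that I do not know the medium while scoring.
2. I will choose the same number of fields per insert at preset positions, since ciliation is patchy and my eye would favor the dense areas.
3. I will collect stacks that cover the junctions and the full height of the cilia, keeping acquisition settings constant.
4. I will count surface cells from their ZO-1 outlines. Counting every nucleus would bring basal cells into the denominator.
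5. I will call a cell ciliated when it has a clear apical tuft, and non-ciliated when it does not. Where neighboring tufts overlap, I will use side views, and I will list unresolved cells separately.
6. I will divide tufted cells by all scorable surface cells for each insert, average within donor and medium, and compare the media within each donor. That gives me three paired comparisons, however many fields I image.

I will report those fractions as they stand, with no restaining. If I am later asked to classify cells in the infected sister inserts, I will add FOXJ1 then, and see for myself whether positive cells lose their tufts more often than in mocks.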